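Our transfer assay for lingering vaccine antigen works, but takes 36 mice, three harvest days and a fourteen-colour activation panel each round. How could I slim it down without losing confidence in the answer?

I'd cut to one harvest day, about six colours and 14 to 16 mice, with proliferation dye dilution as the primary readout. Division accumulates over the whole transfer, so it captures most of what repeated activation snapshots tell you.

Test this on your existing data first. Reanalyse two or three rounds using only one day and the reduced markers, and see whether you would have reached the same conclusions.

- Keep the harvest day with the best separation from controls. Day three or four usually suits plentiful antigen, while five or six is better for traces. If your three harvests represent different intervals after vaccination, stagger the vaccinations so that everything shares one transfer and harvest.
- Use about six vaccinated mice, five given adjuvant or vehicle alone, and three recently vaccinated positive controls. The positives are what make a negative result believable. Check those numbers against your own variance, since comparing two vaccines for a modest difference may take eight to ten per group.
- Stain for viability, CD4 or CD8, the donor congenic marker and CD44 alongside CellTrace Violet. Add CD69 if you want evidence of recent stimulation.
- Take the draining nodes, with spleen only if systemic spread matters. Acquire the whole node sample, aiming for at least several hundred donor events.

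Keep the donors naive and their number constant, typically 0.5 to 1 million per mouse, from one pooled preparation. Choose your endpoint beforehand, ideally the fraction of starting cells that divided, since the raw percentage exaggerates the response of a few cells that expand a lot. Counting beads give you absolute recovery for little extra work.

Run the short version once with the full panel on split samples to confirm that they agree, and save the fourteen colours for questions about differentiation. If you need still fewer mice, culturing node dendritic cells with reporter T cells can serve as a screen, but it is less sensitive, so confirm negatives by transfer.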